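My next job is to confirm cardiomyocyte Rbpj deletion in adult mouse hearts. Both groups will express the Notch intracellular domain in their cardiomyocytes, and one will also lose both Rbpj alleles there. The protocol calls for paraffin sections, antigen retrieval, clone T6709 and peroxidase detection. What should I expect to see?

I'll be taking one antibody's silence as evidence that a protein is gone. That goes wrong when the protein persists in a form the antibody overlooks, because intact cells then look deleted. T6709 seems to favour Notch-activated RBPJ, and can leave resting heart as pale as a knockout. Accounts vary, so for resting tissue I would check it against a total-RBPJ antibody such as D10A4.

The confusion needs cardiomyocytes with little Notch activity, however. Mine will have the pathway forced on in both groups, and that is a condition in which this clone stains strongly. Cells that retain RBPJ should therefore show it.

I expect dark cardiomyocyte nuclei in the group with intact Rbpj and far fewer in the knockouts, where any remaining positives probably escaped deletion. I'll follow the protocol with T6709 and compare the positive fractions in the ordinary way.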